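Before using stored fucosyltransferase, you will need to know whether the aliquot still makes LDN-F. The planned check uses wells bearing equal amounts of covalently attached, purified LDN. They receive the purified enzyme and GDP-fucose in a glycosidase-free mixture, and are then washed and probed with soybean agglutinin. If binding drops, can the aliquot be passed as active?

1. Read the drop as fucosylation. Such readings are ambiguous for glycans engineered in Nicotiana benthamiana leaves, where GalNAc may be absent instead of masked. These wells start with intact LDN and meet no glycosidase, so their GalNAc stays put.

2. Include wells without enzyme and wells with a working lot, to define the starting signal and the expected decrease.

3. Subtract blanks and compare replicates, so that one poor well cannot decide the result. If the stored aliquot lowers binding about as much as the working lot, pass it for use.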